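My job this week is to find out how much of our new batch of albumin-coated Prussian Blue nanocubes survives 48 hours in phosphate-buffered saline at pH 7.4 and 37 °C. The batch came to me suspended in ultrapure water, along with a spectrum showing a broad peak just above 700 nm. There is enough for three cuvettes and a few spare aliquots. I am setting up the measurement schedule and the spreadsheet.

What goes in the denominator matters most. The supplied spectrum is tempting, but it was taken in water. In this saline I should expect an almost instant blue shift and a peak about one fifth lower, caused by a reversible pH equilibrium. Against water, completely intact cubes could look only 80% intact.

So I will prewarm the saline, blank on it, mix in the cubes, and read each cuvette inside a minute. Little true degradation should occur that soon. A spare aliquot scanned beforehand will locate the peak in buffer, probably at 685–690 nm, and I will keep that wavelength throughout.

The spreadsheet formula will be 100 × A(t) / A(0), with both values blank-corrected and from the same cuvette. I will log pH too, because drift changes the signal.

Decay could be quicker at 37 °C, so I will watch the first few minutes and extrapolate to mixing if necessary. I will also return a freshly mixed aliquot to the stock's pH, avoiding a stop near pH 5, where these particles aggregate. If the volume-corrected spectrum recovers, that supports reversibility for this batch.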